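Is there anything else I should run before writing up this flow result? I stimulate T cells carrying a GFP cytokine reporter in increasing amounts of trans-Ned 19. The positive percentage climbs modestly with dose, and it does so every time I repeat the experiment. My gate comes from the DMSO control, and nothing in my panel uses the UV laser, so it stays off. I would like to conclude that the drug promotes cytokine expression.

**Best answer:** Yes, run T cells that have no GFP through the whole titration. Trans-Ned 19 itself can contribute to the GFP channel even without UV illumination. That pushes negative cells past a DMSO gate, producing a repeatable, dose-dependent rise with no change in expression. Only one lab's evidence supports this, and there is no standard correction factor, so you need your own measurement.

Stimulate, treat, wash and acquire the reporter-free cells exactly like your samples. For every concentration, place a gate that leaves 0.5% of those cells above it, and copy it only to reporter samples at that concentration.

As a cross-check, put your old DMSO gate on each treated control and call the fraction inside it f. Your corrected fraction is roughly (observed − f)/(1 − f), provided real positives clear the gate. The two approaches should approximately agree.

Until then, regard the increase as unresolved. It could still be real, since induction and background can coexist. If it survives, confirm it by ELISA and with another antagonist, such as BZ194.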